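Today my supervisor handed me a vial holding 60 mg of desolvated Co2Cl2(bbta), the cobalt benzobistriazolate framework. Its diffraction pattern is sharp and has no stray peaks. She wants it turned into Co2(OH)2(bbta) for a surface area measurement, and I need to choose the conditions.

KOH has precedent, but it can leave significant Co(OH)2, probably by stripping out cobalt, and that dead weight would lower my area per gram. I need hydroxide supplied gently from a large reserve. I will give the powder three 24-hour soaks at room temperature, each in 60 mL of fresh 1 M aqueous ammonia, then wash and activate it. Findings differ among labs, so I must check the product myself, using chlorine analysis for exchange, and diffraction plus carbon and nitrogen analysis for purity.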